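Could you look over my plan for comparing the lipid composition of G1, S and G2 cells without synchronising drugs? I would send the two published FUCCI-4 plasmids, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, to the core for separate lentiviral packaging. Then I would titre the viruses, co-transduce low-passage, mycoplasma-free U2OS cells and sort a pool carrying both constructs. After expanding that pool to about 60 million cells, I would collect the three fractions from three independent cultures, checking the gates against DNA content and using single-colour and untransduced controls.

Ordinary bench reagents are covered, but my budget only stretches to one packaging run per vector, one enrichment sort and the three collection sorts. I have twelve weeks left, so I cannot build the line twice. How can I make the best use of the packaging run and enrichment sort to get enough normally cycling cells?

Your three fractions depend on three of the four reporters. Cdt1 marks G1, Geminin rises from the start of S, and the loss of SLBP separates G2 from S. H1-Maroon1 is there so that someone at a microscope can see chromosomes condense in mitosis. A conventional sorter measures total fluorescence and cannot see that change in shape, so the fourth colour does almost nothing for you.

It could still cost you something. H1-Maroon1 and the element driving its translation add roughly two kilobases to the vector, which tends to lower titre and would leave fewer doubly transduced founders. You would also be overexpressing a linker histone through weeks of expansion. Cells may tolerate that, but if it slows them even slightly, those that have silenced the cassette will gain ground, and they will have lost your SLBP signal too. I can't say this would ruin the pool, but you might only find out after spending both the packaging run and the sort.

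I am less worried about the rest. Clover and mTurquoise2 are similar enough to recombine if their RNAs share a virion, but separate packaging prevents that. Your single-colour controls cover spectral overlap, and checking DNA content will expose misplaced gates. Dropping the second vector entirely would go too far, because you would then need a live DNA stain to separate S from G2 in the very cells whose lipids you want.

There is also time to alter the plasmid. A deletion takes ordinary reagents and about two weeks. Allow three more for packaging, titration and transduction, and two or three to grow 200,000 sorted cells to 60 million, which is just over eight doublings. That leaves about four weeks for collection and analysis.

So I would delete H1-Maroon1 and its upstream linking element, then have mTurquoise2-SLBP and the unchanged Geminin/Cdt1 vector packaged separately. I am fairly confident this improves your odds without losing any sorting information. Sequence the whole edited plasmid before it goes to the core. At enrichment, take cells moderately positive for both Clover and mTurquoise2, which proves they carry both vectors, since demanding all three colours at once would favour cells that degrade the reporters poorly.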